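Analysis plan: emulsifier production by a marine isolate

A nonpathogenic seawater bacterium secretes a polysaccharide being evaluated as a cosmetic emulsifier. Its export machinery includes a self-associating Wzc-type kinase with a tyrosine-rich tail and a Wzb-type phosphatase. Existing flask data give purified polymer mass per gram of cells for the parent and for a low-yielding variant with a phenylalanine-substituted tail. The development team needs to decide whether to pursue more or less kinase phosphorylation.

The existing variant will not decide this question. Tail hydroxyls can stabilize the oligomer, so their removal may loosen it just as phosphorylation does. Low yield is thus compatible with either direction. How widely this occurs is unknown, and we will check our isolate directly.

Three derivatives with native tails will be compared with the parent by polymer mass. One will carry alanine at the aligned Walker A lysine, preserving the protein for export. Another will lack wzb, and the last will have both changes.

We will pursue less phosphorylation if kinase inactivation improves yield and wzb deletion reduces it, and more if those outcomes are reversed. If both reduce yield, we will examine protein loss and nucleotide binding before invoking cycling. Agreement between the double mutant and the inactive kinase will support a shared pathway, although other kinase substrates may contribute.

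Immunoblots will track kinase abundance and verify loss of phosphotyrosine in the background lacking wzb. The old variant will be labeled an unphosphorylated mimic only if it agrees with the inactive kinase.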